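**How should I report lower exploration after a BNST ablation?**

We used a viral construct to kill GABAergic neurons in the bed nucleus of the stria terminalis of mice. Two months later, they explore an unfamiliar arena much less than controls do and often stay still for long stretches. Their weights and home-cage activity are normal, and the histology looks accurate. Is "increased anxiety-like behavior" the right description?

**Best answer:** Such data arise whenever mice stop moving, including during and after seizures. Losing these inhibitory neurons can cause epilepsy within one to two months, and unfamiliar surroundings appear to provoke attacks, so normal home-cage activity settles nothing. The evidence is limited, so check your own animals. Record synchronized video and EEG in both groups at home, during transfer and throughout the test. Match each pause to the trace, then compare exploration with and without seizures and their recovery periods. Until then, report reduced exploration after ablation, with seizures as a possible cause.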